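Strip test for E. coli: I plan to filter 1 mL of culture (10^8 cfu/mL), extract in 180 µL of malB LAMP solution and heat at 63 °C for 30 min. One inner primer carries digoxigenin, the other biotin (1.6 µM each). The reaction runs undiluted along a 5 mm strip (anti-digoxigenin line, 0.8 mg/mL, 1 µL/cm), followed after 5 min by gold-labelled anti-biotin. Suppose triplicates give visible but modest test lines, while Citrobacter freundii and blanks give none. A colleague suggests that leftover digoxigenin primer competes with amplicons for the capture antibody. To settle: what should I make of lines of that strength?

Read them as true positives for E. coli at this concentration, without treating their strength as a measure of cell number or amplification yield.

The colleague's mechanism is plausible. The line holds 0.4 µg of antibody, or at most roughly 5 pmol of binding sites, while every 25 µL of reaction carries 40 pmol of digoxigenin. Capture sites are therefore limiting, and any free primer will take a share. However, starting from about 10^8 cells, LAMP should be at or near its plateau by 30 min, with a substantial fraction of the inner primers incorporated. Each captured concatemer can also present several biotins, and unbound biotin primer has largely moved past the line before the gold arrives.

Competition can only make the line fainter, because free digoxigenin primer has no biotin with which to recruit gold. It could account for some of the modest intensity, but it cannot create lines in all three replicates while Citrobacter and the blanks stay clear. The undiluted format is adequate for this yes-or-no result.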